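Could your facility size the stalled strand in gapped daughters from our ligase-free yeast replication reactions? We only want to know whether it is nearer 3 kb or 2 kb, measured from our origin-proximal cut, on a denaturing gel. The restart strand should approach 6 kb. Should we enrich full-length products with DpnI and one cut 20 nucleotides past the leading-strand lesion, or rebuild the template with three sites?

Variable initiation might blur the length, but your origin-proximal cut fixes that end.

Selecting by resistance can admit unwanted molecules, which matters when the whole yield is credited to one species. Lagging-strand daughters can indeed survive your single cut, and would exaggerate a re-priming frequency. You, however, are asking for a length. Their Okazaki fragments span only a few hundred nucleotides, so they can neither imitate nor shift a band at 2 or 3 kb.

Use the single cut, which saves cloning and keeps more short-gapped daughters. Send us the resistant full-length material, and we'll denature it and read the stalled strand against 2 and 3 kb markers.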